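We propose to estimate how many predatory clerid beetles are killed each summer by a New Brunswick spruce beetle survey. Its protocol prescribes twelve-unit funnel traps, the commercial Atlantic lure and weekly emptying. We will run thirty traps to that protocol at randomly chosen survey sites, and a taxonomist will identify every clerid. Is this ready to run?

Misidentification is the obvious concern, but the taxonomist takes care of that.

I paused longer over the use of a stock attractant on one local population. Signals vary geographically, and a bait that departs from the local one can catch poorly. That is probably why the frontalin-based Atlantic lure takes several times fewer spruce beetles in New Brunswick than a blend of MCOL, seudenol and spruce terpenes, which reflects what eastern beetles emit.

Such a shortfall matters when the aim is a large catch of the target. It may well occur in these traps, but the quantity sought is the bycatch of the survey as prescribed, and the prescribed lure is part of that definition. Changing it would estimate the toll of a different survey. Use the Atlantic lure as proposed, and scale the mean clerid count by the survey's number of traps.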